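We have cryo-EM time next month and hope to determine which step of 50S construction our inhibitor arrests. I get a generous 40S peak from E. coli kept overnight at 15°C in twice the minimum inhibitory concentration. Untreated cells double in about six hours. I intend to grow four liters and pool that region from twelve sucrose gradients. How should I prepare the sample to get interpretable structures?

Settle the harvest time before scaling up, because your overnight peak may contain damaged ribosomes. Vancomycin has no ribosomal target, yet six hours in it at this temperature can also give a 40S particle. A degraded subunit with missing density could then be modeled as an assembly stage that never existed. Support for this effect is slim and its link to lysis is unconfirmed, so check your own cultures.

Start with a pilot containing inhibitor, vehicle, vancomycin and erythromycin. Supply [14C]-uridine at dosing, and collect gradients at five minutes, one hour and six hours. Follow turbidity and RNA in the medium. You want a window in which your peak is present, cells are intact and vancomycin has added nothing.

Within that window, look for excess unprocessed 23S rRNA relative to matching vehicle fractions, and for bound DeaD. Then remove the inhibitor and chase for three hours with a thousandfold excess of unlabeled uridine, treating vehicle cells identically. The label should reach mature particles.

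If it does, prepare grids from unlabeled cultures harvested in that window, making up yield with volume. If the peak only appears late, postpone imaging.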